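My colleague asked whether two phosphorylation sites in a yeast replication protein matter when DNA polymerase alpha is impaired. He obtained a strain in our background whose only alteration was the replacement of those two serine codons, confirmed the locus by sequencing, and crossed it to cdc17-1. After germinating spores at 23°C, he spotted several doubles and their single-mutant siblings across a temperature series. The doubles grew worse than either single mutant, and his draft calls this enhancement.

His reading is sound. A borrowed allele needs rebuilding when it carries an epitope tag along with the substitutions, because the combination can turn suppression into enhancement. A tagged wild-type control cannot exclude that, since the tag may matter only on the mutant protein. Here, however, the two codon changes are the whole alteration, and he has verified them. Rebuilding would give him the allele he already has. The ordinary cross and sibling comparison answer his question, and he should report that the substitutions enhance cdc17-1.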